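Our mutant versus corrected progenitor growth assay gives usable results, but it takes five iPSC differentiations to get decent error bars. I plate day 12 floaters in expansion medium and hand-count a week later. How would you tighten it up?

I'd start by plating a defined population. Day 12 floaters contain a different mix of progenitors and maturing cells each time, which is probably your largest source of noise. Sort live CD34+CD45+ cells, or enrich with CD34 beads and check purity if sorting costs too many. Seed triplicates of about 5,000 cells in 200 µL, avoiding edge wells and using one lot of medium and cytokines.

Next, replace hand counts with flow cytometry using counting beads and a viability dye, collecting at least 1,000 bead events. Count just after plating so that fold expansion reflects the true input, then use sister wells on days 4 and 7. If growth flattens late, seed fewer cells or finish earlier.

Always differentiate mutant and corrected lines side by side, and analyse log fold expansion as paired data so that shared batch effects cancel. Try this on your existing runs first if they were paired, since it may shrink the error bars for free. Those data will also show whether scatter lies mainly between wells or between differentiations.

Freezing progenitors lets you assay several batches together, provided both genotypes recover equally. Each differentiation still counts as one replicate, so plan on at least three, and put any effort saved into a second clone pair.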